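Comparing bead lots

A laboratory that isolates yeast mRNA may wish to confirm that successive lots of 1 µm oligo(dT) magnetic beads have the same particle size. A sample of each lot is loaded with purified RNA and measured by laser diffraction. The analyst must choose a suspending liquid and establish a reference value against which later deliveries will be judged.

Deionized water is the customary choice because it minimizes charge screening, but loaded beads can agglomerate in it within minutes despite vigorous stirring. The resulting 3–6 µm median depends on concentration and misrepresents the lot. Establish the reference in lysis/binding buffer containing 0.5 M LiCl and 1% SDS, where sizes near 1.1 µm persist despite the salt. Probe-sonicate, then measure immediately and every five minutes under stirring. Because evidence across bead types and RNAs is lacking, confirm single beads by microscopy before adopting the value.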